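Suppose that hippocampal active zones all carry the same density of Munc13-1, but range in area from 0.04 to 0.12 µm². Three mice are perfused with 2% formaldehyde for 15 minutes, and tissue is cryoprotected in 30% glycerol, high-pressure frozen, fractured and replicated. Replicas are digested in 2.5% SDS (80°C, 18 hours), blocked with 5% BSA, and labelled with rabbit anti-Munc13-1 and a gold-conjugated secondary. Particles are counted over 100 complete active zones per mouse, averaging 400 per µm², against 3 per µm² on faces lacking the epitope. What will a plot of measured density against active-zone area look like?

At 400 particles per µm², the smallest active zones carry about 16 particles and the largest about 48. Antibody binding is a chance process, so identical true densities will give different counts. A rough Poisson estimate gives coefficients of variation of 25% and 14% respectively, somewhat less if labelling efficiency is high. That produces substantial scatter but no slope. Uneven labelling between replicas could add scatter, but would have to correlate with active-zone size to create a trend, which is unlikely.

Background contributes only 0.1–0.4 particles per zone, under 1% of the signal. Antibody length can displace gold beyond the outline, costing small zones proportionally more, but a displacement of roughly 15 nm against radii of 110–195 nm changes the comparison by only a few percent.

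The plot will be an essentially horizontal cloud centred on 400 per µm², narrowing as area increases. Most points should lie between roughly 200 and 600 at 0.04 µm², and between 285 and 515 at 0.12 µm². The flat trend correctly reflects constant density, and scatter of this size is no evidence of real differences between synapses.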